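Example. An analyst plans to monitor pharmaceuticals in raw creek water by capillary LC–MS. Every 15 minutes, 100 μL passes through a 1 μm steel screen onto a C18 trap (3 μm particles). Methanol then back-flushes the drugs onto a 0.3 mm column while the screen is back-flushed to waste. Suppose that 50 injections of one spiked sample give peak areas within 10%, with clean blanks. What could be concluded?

Capillary columns and fine-particle traps normally rely on filtered samples, whereas raw creek water carries silt, clay and colloids. Accumulating solids could raise pressure, shift retention and erode peak areas. At a rough 10–50 mg/L of suspended solids, each injection delivers 1–5 μg, and all 50 deliver 50–250 μg. That could obstruct a capillary inlet, but most of the mass should stop at the 1 μm screen, which is cleared to waste every cycle. Submicron material can reach the trap and column, although it is usually a small share. Fouling severe enough to compromise the measurement should appear as drifting or erratic areas, and the supposed results show no such effect beyond 10%.

Calibration in clean water also assumes that the drug is dissolved and ionises similarly in the sample. Particle-bound drug is excluded by the screen, and constant ion suppression would leave repeatability intact. These points limit claims about total concentration or accuracy, but they do not undermine the precision observed.

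The reasonable conclusion is that the system handles this creek water without separate filtration, giving repeatability within 10% and no detectable carryover over 50 injections, or about 12.5 hours of operation. The back-flushed screen is doing its job over that span, which supports proceeding with monitoring. Pressure logs and periodic check standards would establish service intervals for longer runs or muddier storm water, while labelled standards or standard addition would establish accuracy.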